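To catalogue the proteins on algal lipid droplets, researchers compare crude droplets with other cell fractions and keep whatever is enriched. A genuine, abundant coat protein can fail this test, possibly because contaminants dilute it and some sheds into the controls. Letting abundance alone qualify a candidate rescues it. In general, presence in a control need not disqualify a real positive.

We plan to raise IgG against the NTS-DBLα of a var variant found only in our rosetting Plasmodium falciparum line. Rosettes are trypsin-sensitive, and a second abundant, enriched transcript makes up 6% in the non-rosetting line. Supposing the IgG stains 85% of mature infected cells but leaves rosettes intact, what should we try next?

This plan also picks by contrast with a control, which loses true cases that occur on both sides. The second transcript is our coat protein, and repeating the same immunisation would keep it hidden. Unlike droplet proteins, however, adhesins need proof of function as well as location.

An exclusive, widely staining variant can be a passenger, apparently displayed with the real adhesin. Failed disruption alone does not prove this, since antibodies to genuine binding domains sometimes fail to block.

1. Make NTS-DBLα from the second variant immediately.
2. Compare both proteins for erythrocyte binding at 100 µg/ml.
3. Compare IgG against each for staining, and for disruption at 0.1–100 µg/ml.
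4. Treat failure in both functional assays as pointing to a passenger.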